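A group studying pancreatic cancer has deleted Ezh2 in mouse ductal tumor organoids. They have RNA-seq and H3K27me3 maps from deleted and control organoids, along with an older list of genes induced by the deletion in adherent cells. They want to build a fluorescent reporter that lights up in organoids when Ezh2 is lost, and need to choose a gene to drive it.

Reads from a Polycomb-repressed gene appear when repression lifts and suitable activators are present. Repression depends on local H3K27me3, which replication dilutes and PRC2 replenishes. Ezh2 deletion leaves EZH1-containing PRC2, so a global fall need not clear every promoter.

Growth conditions alter division and signaling. It follows that a gene released in adherent cells may remain repressed in organoids. Mouse lung adenocarcinoma behaves this way: Hox genes rise in null monolayers, yet stay marked and silent in tumoroids, where lineage genes such as Foxp2 lose the mark and respond. Maintenance by EZH1 during slower growth is an unproven explanation, and pancreas needs its own check.

The reporter must therefore be chosen from the organoid data. First, set aside genes with background counts in both genotypes, however prominent on the older list. Next, require log fold change above 0.5, FDR below 0.05, and a null peak at most half its control signal. Seek the same induction in sorted tumors. Finally, since methylation dependence implies reversibility, require repression by restored wild-type EZH2 but not by inactive enzyme.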